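Why would cells with no sugar appear to run glycolysis? I've been reading that, with respiration blocked and energy demand forced up, they still register acid production. Probably the rate is overestimated or some other acid contributes. Converting it all into glycolytic ATP can flatter their capacity.

Prussian Blue nanoparticles offer a similar puzzle. Their colour weakens seconds after transfer from water to neutral buffer, which looks like decay but reverses with acid. The chemistry is unrelated, yet both readings get one label while containing something else as well.

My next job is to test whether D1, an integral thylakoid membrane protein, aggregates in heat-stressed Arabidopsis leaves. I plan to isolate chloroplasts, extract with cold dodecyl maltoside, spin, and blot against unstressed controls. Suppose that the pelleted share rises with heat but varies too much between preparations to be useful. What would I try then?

Before adding replicates, I should ask what else my label covers. Pelleted D1 is my acid rate or lost colour, and D1 in poorly dissolved thylakoids could be my hidden contribution. If heat changes how membranes extract, unstressed leaves won't reproduce it, and averaging would give me a more precise overestimate. I have no equivalent of a sugar-free well, so I must test the material itself.

Mitochondrial COX2 can pellet from mild extracts of LONP1-depleted cells yet mostly stay in the supernatant if they are sonicated first. Whether D1 does so needs checking. I'll split each extract, sonicate half with eight 5-second pulses on ice, and spin both at 20,000 × g. I'll add pulses until D1's insoluble share levels off while a known aggregate stays pelleted. A remaining heat-dependent excess would support aggregation, and anything released I'll record as detergent-insoluble but sonication-sensitive.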